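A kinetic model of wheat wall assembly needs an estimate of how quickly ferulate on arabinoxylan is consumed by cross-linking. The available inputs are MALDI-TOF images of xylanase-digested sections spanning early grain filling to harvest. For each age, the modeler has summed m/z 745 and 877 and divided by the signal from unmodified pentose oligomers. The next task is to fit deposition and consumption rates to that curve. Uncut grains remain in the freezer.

A direct fit would overstate early deposition and could mistake declining acetylation for ferulate consumption.

To see why, note that a pentose plus an acetyl adds 174.053 Da, whereas a feruloyl adds 176.047 Da. Each target thus has an acetylated neighbor two daltons below it, at 743 or 875, whose M+2 isotope an ordinary TOF cannot separate from it. Let F be the true ferulate signal, A the neighbors' signal and U the unmodified signal. Then

observed ratio ≈ F/U + 0.1 × A/U.

Early in development, A is so large and F so small that the second term can control the curve. It fades with maturity, which can flatten or invert a real rise.

Recovering F/U means driving A to zero while preserving F. Cut new sections and apply xylanase with acetylxylan esterase, checked against a feruloylated standard. Titrate the esterase on the earliest sample until 743 and 875 disappear, and verify that the targets remain. Because deacetylation also increases U, treat every age alike. Fit the new curve as a relative index, since unequal ionization prevents reading it as a concentration.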